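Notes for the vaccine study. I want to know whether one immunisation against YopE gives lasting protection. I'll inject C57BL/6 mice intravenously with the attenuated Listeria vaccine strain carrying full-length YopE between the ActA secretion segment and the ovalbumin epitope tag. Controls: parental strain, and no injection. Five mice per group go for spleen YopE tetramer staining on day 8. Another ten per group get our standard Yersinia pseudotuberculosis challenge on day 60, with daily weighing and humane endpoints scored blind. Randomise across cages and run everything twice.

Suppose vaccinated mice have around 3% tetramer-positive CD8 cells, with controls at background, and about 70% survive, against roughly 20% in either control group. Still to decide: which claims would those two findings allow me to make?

Could the fusion hinder YopE secretion or presentation? A serious defect would leave tetramer staining near background. At 3% of CD8 cells, enough antigen clearly reached T cells. The parental strain protects no better than no injection, so the vector alone doesn't explain survival. Pooled, that is about 14/20 against 4/20 per control group, which is convincing if both runs agree. Showing that CD8 cells cause the protection would take depletion or transfer.

I could make two claims: one immunisation primes a clear YopE-specific CD8 response by day 8, and it gives these mice substantial, though incomplete, protection against our Y. pseudotuberculosis challenge at day 60.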